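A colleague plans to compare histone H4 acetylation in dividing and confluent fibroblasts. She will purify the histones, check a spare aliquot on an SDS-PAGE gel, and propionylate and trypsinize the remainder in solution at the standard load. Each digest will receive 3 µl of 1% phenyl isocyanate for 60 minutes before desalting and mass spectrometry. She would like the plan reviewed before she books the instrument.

The labeling step suits these samples. There is a known problem with this phenyl isocyanate (PIC) recipe when histones are propionylated and digested inside a gel. An appreciable fraction of the extracted peptides then stays unlabeled, so signal is divided between two forms and the peaks used for quantification weaken. Such samples call for fresh 5% PIC for 90 minutes at 37 °C, which takes labeling further, though not necessarily to completion.

A gel does appear in this plan, but it receives only a spare aliquot. The material going to the mass spectrometer is purified histone, propionylated and digested in solution at the standard load. Those are the conditions for which the 1% recipe is established, so there is no reason to raise the concentration, lengthen the incubation or add a pilot experiment.

She should make the reagent fresh and handle it in a fume hood, since it is toxic by inhalation. She can book the instrument and proceed with 3 µl of 1% PIC for 60 minutes, as written.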